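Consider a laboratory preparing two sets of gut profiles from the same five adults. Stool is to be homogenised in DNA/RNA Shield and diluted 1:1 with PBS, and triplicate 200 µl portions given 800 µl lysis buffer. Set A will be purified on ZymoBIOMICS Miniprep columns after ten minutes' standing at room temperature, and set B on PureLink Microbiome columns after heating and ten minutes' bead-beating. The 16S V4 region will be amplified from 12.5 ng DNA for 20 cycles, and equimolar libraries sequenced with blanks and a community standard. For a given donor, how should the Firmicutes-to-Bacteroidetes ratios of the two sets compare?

Suppose your blanks are clean, the triplicates agree and the standard looks right, yet the ratios mislead. Working backwards, both sets share the same PCR and sequencing, so the likely culprit is lysis. Set A only stands in buffer, although the ZymoBIOMICS kit depends on bead-beating. Gram-negative Bacteroidetes release DNA fairly readily, whereas many Firmicutes have thick walls that resist chemical treatment. Shield lyses some cells but doesn't replace beating, so A will lose Firmicutes that B recovers.

Your controls could easily miss this. Blanks detect contamination, triplicates repeat the same bias, and a standard added as purified DNA never encounters lysis. Using 12.5 ng of template and equimolar libraries hides any lower yield without restoring the missing organisms. The effect is likely to be substantial, since recovering half as much Firmicutes DNA halves the ratio.

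The different columns and inhibitor-removal chemistries could also shift the profiles, but they discriminate little between taxa once DNA is released. They are unlikely to offset the missing mechanical lysis.

For a given donor, expect a lower Firmicutes-to-Bacteroidetes ratio in A than in B, perhaps by twofold or more as a rough estimate, depending on which Firmicutes that person carries. B should be closer to the true composition. If you want comparable profiles or a fair comparison of kits, bead-beat A too, and take a whole-cell standard through each complete extraction. With A as written, that standard should show a shortage of its tough Gram-positive members.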